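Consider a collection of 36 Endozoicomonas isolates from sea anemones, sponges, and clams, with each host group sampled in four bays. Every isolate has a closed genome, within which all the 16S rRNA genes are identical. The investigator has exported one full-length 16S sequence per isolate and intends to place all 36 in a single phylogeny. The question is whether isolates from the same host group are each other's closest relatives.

Pooling 16S sequences misleads when a genome carries divergent copies, as some Endozoicomonas genomes do. Sequences may then group by copy type, making one symbiont look like several lineages, and each type must be analyzed separately. In this collection, the copies within every genome are identical, so the choice of copy cannot move an isolate on the tree. The investigator should proceed as intended: align all 36 sequences with an outgroup such as Hahella, infer the phylogeny, and map hosts onto the clades that hold across inference methods.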